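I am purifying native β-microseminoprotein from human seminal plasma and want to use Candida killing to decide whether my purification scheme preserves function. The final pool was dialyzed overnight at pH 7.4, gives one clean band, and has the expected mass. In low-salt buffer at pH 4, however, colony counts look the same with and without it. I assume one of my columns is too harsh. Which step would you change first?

The usual check compares protein with buffer, but that cannot distinguish damaged protein from protein inhibited by bound calcium. This protein can emerge from purification inactive even at pH 4, and neutral dialysis cannot be trusted to free it. Leave your columns unchanged until you have tried a chelator.

Premix some of the pool with one mole of EDTA per mole of protein. Run it in replicate beside untreated protein, buffer, and the same concentration of EDTA by itself. Add a known active preparation with EDTA if you can obtain one. Use roughly 10,000 cells per tube, hold at pH 4 and 37°C for four hours, and plate.

Recoverable percent killing is 100 × (1 − colonies with protein and EDTA / colonies with EDTA only). That denominator accounts for any harm from the chelator.

If killing appears, your scheme yields functional protein. Adding 0.5 mM calcium chloride should then cancel the effect, whereas 0.5 mM magnesium chloride should not. If nothing appears, double the EDTA in both sample and control before investigating damage.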